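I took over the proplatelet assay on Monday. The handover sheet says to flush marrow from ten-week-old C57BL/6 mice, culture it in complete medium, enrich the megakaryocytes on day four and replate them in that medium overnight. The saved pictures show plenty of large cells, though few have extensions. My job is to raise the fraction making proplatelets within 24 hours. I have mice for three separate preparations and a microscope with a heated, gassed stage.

I need to consider what the cells are doing at each stage. While maturing, they go through successive endomitotic cycles. When making proplatelets, they are nearly always in G1. Our sheet supplies serum throughout, which suits the first job but probably hinders the second. Taking it away appears to park mature cells in G1, so my main change will be the replating medium.

First, I will grow the marrow for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. I must not starve it early, as that could restrict ploidy.

Second, I will run the albumin gradient, wash the enriched cells gently without serum, and put them immediately into warm, serum-free DMEM. Hirudin can go at this point, since starvation works on marrow cells without it.

Third, I need my own comparison, because the supporting evidence is from one group and other labs have had mixed outcomes. Half of each preparation will therefore go into complete medium. I don't know whether thrombopoietin helps at this stage, so I will match it between halves and use spare serum-free wells to test it and hirudin.

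Fourth, I will photograph the wells every hour for 24 hours and score 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Losing round cells would flatter that figure, so I also need viability and absolute numbers. I will confirm that the extensions are beaded and stain for tubulin.

Finally, I will fix companion wells at three hours to look for brighter cyclin D1, and at four hours to look for more cells with clustered centrosomes by pericentrin staining. Ki67 may go up, which would not rule out arrest.

Anyone wanting tip measurements will need the serum wells too, as starvation makes tips smaller and more plentiful.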